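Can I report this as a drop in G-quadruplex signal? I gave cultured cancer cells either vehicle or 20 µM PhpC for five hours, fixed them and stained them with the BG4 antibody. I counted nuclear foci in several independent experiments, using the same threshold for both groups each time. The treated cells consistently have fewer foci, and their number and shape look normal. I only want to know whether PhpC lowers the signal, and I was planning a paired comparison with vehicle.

Yes, the paired comparison answers your question.

Extra care is needed when cells are treated live, pre-extracted, fixed and click-stained with azMultiTASQ. Under that protocol, PhpC by itself can increase foci, particularly in the cytoplasm. The raised background can then conceal its suppression of a stabilizing ligand, so the ligand's effect has to be measured over a PhpC-only control.

You stained with BG4, for which a fall after PhpC is the expected direction. Your two groups also measure the effect of PhpC alone directly, and it is a decrease. There is no raised background to account for.

For each independent experiment, divide the mean nuclear count with PhpC by the mean count with vehicle. Take the logarithm of each ratio and test those values against zero, treating experiments as the replicates. Report the geometric mean ratio with its confidence interval, and show the individual experiments. If the interval lies below one, say that PhpC reduced nuclear BG4 foci under your conditions, which is consistent with G-quadruplex destabilization.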